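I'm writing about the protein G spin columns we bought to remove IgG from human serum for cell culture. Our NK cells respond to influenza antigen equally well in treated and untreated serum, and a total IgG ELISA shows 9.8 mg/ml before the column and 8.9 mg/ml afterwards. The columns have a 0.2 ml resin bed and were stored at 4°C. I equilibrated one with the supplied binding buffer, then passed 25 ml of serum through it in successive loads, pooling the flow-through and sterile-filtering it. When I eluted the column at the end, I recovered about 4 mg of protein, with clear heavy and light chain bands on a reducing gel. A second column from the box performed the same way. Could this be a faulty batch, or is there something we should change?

The columns are almost certainly fine, but they are heavily overloaded. Your 25 ml of serum contains about 245 mg of IgG, and 0.2 ml of protein G resin typically holds around 4 mg, just what you recovered. That removes only about 2%, so the rest of the apparent drop is probably dilution and ELISA variation. Your NK comparison therefore says nothing yet about antibody dependence.

For 25 ml, I'd use 20–25 ml of resin rated at about 20 mg of human IgG per ml, or a 5 ml cartridge with 5 ml of serum per cycle. Clarify the serum, equilibrate the resin in PBS and load slowly, at about 1 ml/min for the cartridge. Between loads, elute with 0.1 M glycine at pH 2.7 and immediately re-equilibrate until the effluent is neutral. Wash out any storage preservative thoroughly, and discard the first buffer-only flow-through to limit dilution.

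Repeat the ELISA before sterile-filtering and freezing aliquots, testing lower dilutions of the depleted serum. Aim for over 99% removal, and expect to need a second pass, because even 1% leaves about 100 µg/ml. An influenza-specific IgG ELISA is a useful extra check.

To confirm that your present columns work, load just 0.2 ml of serum diluted in binding buffer and mix for ten minutes. Most of the IgG should disappear after correcting for dilution, and I'd only contact the supplier if it doesn't. That scale may suffice for a pilot, since a 200 µl well at 5% serum needs just 10 µl. Otherwise, commercial IgG-depleted human serum may be cheaper than the resin, though you lose the matched starting serum unless the vendor supplies it.

In the next NK assay, compare depleted serum with mock-treated serum at the same dilution. In overnight PBMC cultures with influenza antigen, expect depletion to lower CD107a and CD25, while IFN-γ may persist because it relies more on IL-2. This may not hold in every lab, so check all three in your own assay. Keep the eluted IgG too, neutralising it promptly with 1 M Tris and exchanging it into PBS. Restoring the response by adding it back is your best evidence that IgG is responsible.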